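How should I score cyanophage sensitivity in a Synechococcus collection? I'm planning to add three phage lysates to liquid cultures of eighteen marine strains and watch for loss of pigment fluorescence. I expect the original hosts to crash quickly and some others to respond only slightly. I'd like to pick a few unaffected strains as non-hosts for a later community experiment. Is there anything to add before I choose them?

Add a spot test in soft agarose for the slight responders and every strain you intend to call a non-host. Steady growth means only that you detected no lysis at that dose in liquid.

In the alga Ostreococcus tauri, weakly susceptible strains can clear on plates without lysing in liquid, for unknown reasons. Spot and liquid assays also disagree in phage work, but you cannot assume the size or direction of any gap in your collection. Checking only the original hosts could hide it.

Use the same lysates, starters, light and temperature for both tests. Spot in duplicate on cells embedded in a soft agarose medium that suits your strains, and follow complete liquid curves against uninfected controls. Report each assay separately with its dose.

Repeat mismatches both ways with tenfold dilutions and a phage-free filtrate. Discrete plaques indicate propagation, whereas clearing only in concentrated spots leaves infection unconfirmed.

If the subset agrees, keep the cheaper assay. If it reproducibly disagrees, test all eighteen both ways, and choose strains that are negative in both.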